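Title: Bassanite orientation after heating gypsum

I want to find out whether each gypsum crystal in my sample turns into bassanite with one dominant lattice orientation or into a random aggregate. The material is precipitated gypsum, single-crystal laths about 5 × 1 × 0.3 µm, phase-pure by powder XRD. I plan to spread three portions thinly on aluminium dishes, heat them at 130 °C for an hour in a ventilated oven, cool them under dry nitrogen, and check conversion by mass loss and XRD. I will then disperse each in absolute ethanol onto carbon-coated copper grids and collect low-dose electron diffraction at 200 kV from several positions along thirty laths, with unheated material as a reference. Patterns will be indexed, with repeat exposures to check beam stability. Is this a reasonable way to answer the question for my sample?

Your laths may not stop losing water when they reach bassanite. Thinly spread, micron-sized gypsum at 130 °C in a ventilated oven can continue to soluble anhydrite, and dry nitrogen would preserve that phase during cooling. It then takes up room moisture readily, potentially within minutes, and becomes bassanite again. Open weighing and ordinary XRD could therefore both indicate bassanite even though some formed on the bench.

That detour matters less for orientation than for phase history. Bassanite and soluble anhydrite share essentially the same framework of calcium sulfate chains, with water entering or leaving the channels between them. The exchange is unlikely either to randomise an aligned lath or to align a random one. The same reasoning covers water loss in the microscope vacuum, although the two phases will be difficult to distinguish by electron diffraction.

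Dissolution and regrowth could erase the original texture, but calcium sulfate is barely soluble in absolute ethanol. Dispersion might break up fragile aggregates and favour coherent survivors, though extensive breakage should be evident against your unheated laths. Beam-induced changes are addressed by low doses and repeat exposures, and the unheated reference should reveal conversion caused by the microscope itself. A thickness of 0.3 µm will distort intensities through multiple scattering, but spot positions should still distinguish a dominant orientation from many unrelated ones. Sampling several positions tests whether that orientation extends along each lath.

I am fairly confident that this is a reasonable way to answer your question, and I would proceed with one precaution: seal the dishes under nitrogen and weigh them closed. Bassanite corresponds to about 15.7% mass loss, against 20.9% for complete dehydration. A loss near the higher value would mean your patterns probably describe bassanite formed by rehydration, and you should report them that way.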